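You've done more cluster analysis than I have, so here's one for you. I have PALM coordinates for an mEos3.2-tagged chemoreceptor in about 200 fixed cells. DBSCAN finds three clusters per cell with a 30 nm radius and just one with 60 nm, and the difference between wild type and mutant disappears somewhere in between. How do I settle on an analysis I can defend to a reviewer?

I wouldn't try to find the one correct radius. I'd correct for blinking, make the main comparison with a measure that needs no cluster boundaries, and show the whole DBSCAN sweep. Your result could mean that nearby patches merge at 60 nm, or that repeated blinks of single molecules count as clusters at 30 nm.

- Correct the coordinates first. After drift correction, merge localisations within about three times your precision, using a dark time measured from sparse mEos3.2 under the same conditions, often a few seconds. Colour the small clusters by time, since one molecule tends to give a single burst while a real cluster keeps reappearing.

- Check abundance. Compare corrected counts per cell, because lower expression alone changes DBSCAN's output. If they differ, randomly thin the merged data to matching densities and see whether the effect survives.

- Choose a primary measure. I'd use the pair correlation function from about 20 to 300 nm, compared with blinking molecules simulated at random on each cell's membrane, since projection alone makes edges and poles look clustered. The fraction of molecules at the poles is a simple alternative if your hypothesis concerns positioning.

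- Calibrate DBSCAN independently of the result. Start with a radius of two to three times your precision, and set the minimum points so that the random simulations rarely give clusters. Then plot the difference between strains, with confidence intervals, from 20 to 80 nm at a few minimum point values. The fraction of molecules in the largest cluster is usually steadier than cluster number.

- Treat independent cultures as the replicates. Show every cell, but test culture means or use a mixed model, with at least three cultures per strain.

If the difference persists over a range of small radii and appears in the pair correlation, report it as a change in organisation at that scale. Otherwise, I wouldn't claim one. Since you've already explored these data, freeze the settings and confirm on a fresh replicate.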